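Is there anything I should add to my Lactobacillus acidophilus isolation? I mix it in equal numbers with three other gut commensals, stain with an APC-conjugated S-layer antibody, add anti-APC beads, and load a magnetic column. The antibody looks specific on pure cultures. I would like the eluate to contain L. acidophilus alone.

Treat the bead-bound cells with 0.25% trypsin-EDTA at 37 °C for 15 minutes just before loading, having first washed out any serum. Otherwise, commensals that adhere to L. acidophilus will be captured along with it, which testing the antibody on pure cultures cannot reveal. Rinsing the column will not dislodge them, but brief digestion can, with both staining and magnetic binding preserved. This has not been widely validated, so keep an undigested control and use less time if your yield slips. Confirm the eluate's identity by culture and sequencing.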